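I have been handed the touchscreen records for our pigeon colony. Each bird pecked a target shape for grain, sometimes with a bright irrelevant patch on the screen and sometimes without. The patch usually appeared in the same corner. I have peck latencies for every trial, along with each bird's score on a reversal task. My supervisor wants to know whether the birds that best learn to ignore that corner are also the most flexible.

My first thought is to score suppression, S, as mean correct latency for rare corners minus the usual corner. But a bird strongly drawn to the patch has more delay to lose. I need the patch-free trials to measure that pull: C is rare-corner minus patch-free latency. I'll allocate separate rare-corner trials to each score so they don't share noise.

With reversal performance as Y, I'll compare rSY against (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], with intervals, preferably within a hierarchical model because C is noisy.

A couple of unusual birds could also make S seem reliable. I'll plot odd against even scores and flag squared minimum covariance determinant distances over 13.8, fixing that cutoff now. Then I'll estimate reliability with and without those birds, using thousands of within-condition splits and 2r/(1+r), and rerun the correlations.

These concerns come from human search, so I must see whether they hold in pigeons. I'll only link flexibility to learning if the result passes both checks. If S has almost no reliability, a null won't answer my supervisor.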